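Beads carrying a myosin motor can emerge from their washes with just one kind of light chain attached. Calmodulin, which appears to fill most of the working motor's binding sites, is missed, probably because it detaches quickly. The list of partners becomes a list of those that tolerate washing.

Anatomists meet something similar when they label pigment RNA in whole fish retinas. The procedure probably dislodges patches of cone cells, lowering the counts even though the remaining cones stain well. At either scale, preparation selects for firm attachment, and the remainder passes for the original.

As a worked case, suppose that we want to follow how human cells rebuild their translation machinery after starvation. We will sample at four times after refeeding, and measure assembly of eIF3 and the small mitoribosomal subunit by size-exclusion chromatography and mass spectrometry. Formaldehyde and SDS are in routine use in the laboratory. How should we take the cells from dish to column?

Here again, an association has to survive handling before it can be counted, and the weakest will be undercounted most. If we fix and then use SDS, strength means covalent linkage. Well-linked eIF3 would persist like the tight light chain, while unlinked subunits would go the way of calmodulin and the cones. We might conclude that only the cytosol recovers.

Heavy fixation doesn't ensure otherwise. Even after 6% formaldehyde for 30 minutes, small mitoribosomal subunit proteins elute as monomers, probably from inadequate crosslinking of this matrix complex. Before the time course, therefore, test each compartment in well-fed cells. Extract a fixed portion in 4% SDS at no more than 37 °C, and an unfixed portion natively. Compare peak positions as well as co-elution. Other crosslinkers, such as NHS-diazirines, are untested as a rescue, so plan to follow the mitoribosome in native extracts at all four times.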